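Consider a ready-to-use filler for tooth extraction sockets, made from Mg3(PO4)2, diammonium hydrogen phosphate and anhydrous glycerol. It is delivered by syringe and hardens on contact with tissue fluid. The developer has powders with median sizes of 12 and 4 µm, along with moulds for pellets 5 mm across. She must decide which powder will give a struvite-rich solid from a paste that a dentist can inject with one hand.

The coarser powder should form the bulk of this filler. Surface area helps only where water is available, and a glycerol paste must take in its water from outside. Fine particles probably hinder this by narrowing the pores and quickly forming a hard skin. Struvite requires six crystal waters, whereas dittmarite requires one, so an all-fine paste can yield almost no struvite while consuming no more powder. Even small pellets are vulnerable.

Fine powder alone can also be harder to inject. To ease delivery, mix three parts coarse with one part fine, which probably packs better and frees glycerol for flow. Compare this with the coarse paste at equal salt content and powder-to-liquid ratio, recording plateau force in the dental syringe. Keep the lowest share of fines that handles well, since fines cost struvite.

The evidence is narrow, and does not cover powders above about 13 µm or cements mixed with water. Confirm the choice by X-ray diffraction with Rietveld refinement after three and seven days of immersion.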